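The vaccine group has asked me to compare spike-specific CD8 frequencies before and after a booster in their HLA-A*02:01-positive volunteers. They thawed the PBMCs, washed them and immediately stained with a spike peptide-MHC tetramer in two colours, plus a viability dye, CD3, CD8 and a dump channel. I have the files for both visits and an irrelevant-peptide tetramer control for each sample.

Could anything besides specific cells inflate these counts? When PBMCs are cultured with peptides for a day, IFN-γ from real responders induces IFN-γ and CD69 in MAIT, γδ and NK cells. An activation readout then needs those lineages removed, since solvent subtraction misses them.

These samples went straight from thawing to staining, however, and the readout is receptor binding. There was no stimulation during which bystanders could be recruited, so ordinary tetramer analysis is appropriate with the existing panel.

I will gate live, single, dump-negative CD3+CD8+ lymphocytes and count the cells positive in both tetramer colours. The irrelevant tetramer will show nonspecific binding and help me place the gate, which I will keep consistent across visits. Frequency is 100 × double-positive events ÷ CD8 events, and I will flag estimates that rest on only a handful of cells.

Then I will compare visits within each volunteer using a paired test. The report will describe the response to this one epitope, which is only part of the response to spike.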